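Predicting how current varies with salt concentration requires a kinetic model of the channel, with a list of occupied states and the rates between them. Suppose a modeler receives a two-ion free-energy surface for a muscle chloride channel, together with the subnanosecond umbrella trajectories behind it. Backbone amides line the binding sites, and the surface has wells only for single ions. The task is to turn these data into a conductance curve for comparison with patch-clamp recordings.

The list of states must be secured first, since adjusting rates cannot restore an omitted intermediate. An outward-pointing side chain can govern chloride binding through its own amide. When it turns too slowly to equilibrate, a two-ion well may be lost, giving the model the wrong mechanism. Barriers also matter exponentially: at room temperature, an error of 1.4 kcal/mol changes a rate about tenfold.

Screen the torsions of all site-forming residues, window by window, for sporadic flips or dependence on loading. For a flagged torsion, recalculate the surface separately in each rotamer, keeping the same flip-preventing restraint in all its windows. Next, obtain free energy along that torsion with the pore held empty, singly loaded and doubly loaded. Confirm that different starting rotamers give matching curves, and that each loading favors the rotamer that stabilizes it.

Now define kinetic states by both occupancy and rotamer. The surfaces have independent zeros, so remove the restraint bias and align them using rotamer populations at one common ion configuration. Take hopping barriers from the surfaces and switching barriers from the torsional curves. Only then estimate rates and solve for current.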